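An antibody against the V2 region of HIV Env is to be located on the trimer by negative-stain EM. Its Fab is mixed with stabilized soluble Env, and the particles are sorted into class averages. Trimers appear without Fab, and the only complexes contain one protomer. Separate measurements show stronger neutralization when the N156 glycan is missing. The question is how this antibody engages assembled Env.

Class averages show Fab only where its epitope was reachable. If neighbors cover that epitope in closed trimers, only loose protomers get labeled, so destruction need not be invoked. Occluded-open trimers uncover V2 while remaining assembled. Since N156 stabilizes the apex, stronger neutralization without it points toward that state. It follows that N156Q, in an otherwise stabilized trimer retaining N160, may reveal intact complexes. Loosening can also impair PGT145 binding and native folding, so check binding before PGT145 purification and trimer integrity by EM before adding Fab. Evidence remains limited, so image the parent with Fab too.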